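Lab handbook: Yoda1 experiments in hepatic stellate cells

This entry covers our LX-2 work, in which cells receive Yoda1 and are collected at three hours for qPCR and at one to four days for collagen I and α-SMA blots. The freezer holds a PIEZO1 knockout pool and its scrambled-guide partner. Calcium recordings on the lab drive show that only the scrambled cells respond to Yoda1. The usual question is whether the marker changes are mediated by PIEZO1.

Answer this separately for each marker. Knockout often eliminates slow Yoda1 effects, even after four days, but a brief calcium recording cannot exclude other routes during long treatment. Proteins may remain partly responsive despite clearly reduced early transcript responses. Experience differs among labs for untested reasons, so check your own cultures.

1. Treat both lines side by side in at least three independent experiments, with vehicle at every harvest. Compare baselines, because editing and time in culture can shift the markers.

2. Genotype the pool, use low passages, and confirm calcium loss at each passage up to your highest dose. Functional cells could otherwise expand unnoticed.

3. Apply ATP for calcium and TGF-β for marker induction. A lost Yoda1 response means little if the cells cannot respond to anything.

4. Collect early RNA and late protein at several doses, since dependence may differ among them. A dose-response curve alone does not show specificity.

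5. Calculate the retained fraction for every endpoint: R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Your conclusion rests mainly on this step. Zero means the response depends entirely on PIEZO1, and one means it is unaffected by the knockout. Give a confidence interval, as a small denominator makes R erratic, and test the genotype-by-treatment interaction, matching by experiment.

6. Repeat with siRNA to guard against quirks of the pool. Use BAPTA-AM to test whether early responses require calcium.

7. Base claims on conditions with strong control responses and low R. Assign PIEZO1 only the share that its removal eliminates, because that is all the comparison supports.

8. Test any residual in validated null clones before describing it as off-target. Persistence does not itself show that the knockout failed, but a pool cannot separate surviving functional cells from other drug actions. Do not assume the residual extends to other lines, other agonists or stretch.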